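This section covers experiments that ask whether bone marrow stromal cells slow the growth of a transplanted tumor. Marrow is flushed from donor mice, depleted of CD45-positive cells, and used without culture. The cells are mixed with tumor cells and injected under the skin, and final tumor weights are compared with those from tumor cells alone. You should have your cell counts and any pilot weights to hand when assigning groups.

1. Start with 10⁵ stromal cells and 10⁶ tumor cells, because suppression that is clear at this ratio can dwindle at equal numbers and vanish at twofold excess.
2. Include stromal ratios of 0, 1, and 2 alongside, holding tumor cells constant, so that two-week weights reveal the dose response. Allow about twelve mice per group.
3. After a negative pilot at 1 or above, try 0.1 before changing anything else, since extra stroma may conceal the effect.
4. Repeat your best ratio independently, because laboratories disagree and the pattern may not hold here.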